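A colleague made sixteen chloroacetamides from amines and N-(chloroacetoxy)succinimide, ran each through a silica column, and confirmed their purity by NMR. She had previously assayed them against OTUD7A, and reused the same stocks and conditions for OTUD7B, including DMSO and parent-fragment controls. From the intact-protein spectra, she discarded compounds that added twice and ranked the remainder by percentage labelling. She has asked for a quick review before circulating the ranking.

The compounds were purified before they met either enzyme, and that makes her approach sound. Moving between these homologues can go wrong with crude reactions quenched with hydroxylamine, because the carried-over quencher can cost OTUD7B its MS signal even though OTUD7A tolerates it. Her stocks contain neither hydroxylamine nor leftover ester needing a quench, so a tolerance experiment would add nothing. She has the appropriate controls and has already excluded multiple labelling. She can circulate the ranking as it stands, marking as hits the expected single adducts that surpass the parent.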